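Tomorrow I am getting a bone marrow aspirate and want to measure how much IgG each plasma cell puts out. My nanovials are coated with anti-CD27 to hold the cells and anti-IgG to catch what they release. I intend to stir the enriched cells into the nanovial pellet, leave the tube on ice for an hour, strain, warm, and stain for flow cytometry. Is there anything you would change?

Put soluble, non-biotinylated anti-IgG into the cell suspension first, at roughly 25 µg/mL, and then add that mixture to the pellet without washing. Chilled plasma cells still leak antibody into the shared liquid. Unless it is intercepted, it binds nanovials holding non-secretors, and no later wash will remove it.

After the hour on ice, rinse twice with cold buffer on the strainer so that the blocker cannot compete for the real secretion. Warm in fresh medium for about 30 minutes only, since longer capture can fill the binding sites and hide differences between cells.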